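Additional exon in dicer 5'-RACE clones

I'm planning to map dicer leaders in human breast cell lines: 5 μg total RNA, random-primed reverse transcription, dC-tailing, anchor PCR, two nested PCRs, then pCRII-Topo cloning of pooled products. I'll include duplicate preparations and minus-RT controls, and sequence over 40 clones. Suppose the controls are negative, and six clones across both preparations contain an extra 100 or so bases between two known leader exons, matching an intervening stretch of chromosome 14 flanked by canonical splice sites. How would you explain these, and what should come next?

A dicer transcript is spliced in the nucleus, where each candidate leader exon is either retained or skipped. Once the cell is lysed in denaturant, splicing stops. The RNA may break during handling, and reverse transcriptase may fall off it, but these events shorten the recovered 5' end. They do not insert a precisely bounded internal segment.

The cDNA then passes through three rounds of PCR, during which incomplete strands can anneal to other templates and form chimeras. To explain these clones, however, such events would have to join the same intronic segment to both neighbouring exons exactly at canonical splice sites, in two separate preparations. Template switching generally follows sequence similarity and does not recognise splice signals, so this is very unlikely. Genomic DNA or unspliced RNA would retain the flanking intronic sequence, and the negative minus-RT controls further exclude DNA.

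Amplification can distort frequency much more easily. Several clones may descend from one cDNA, and nested PCR and cloning favour some products over others. Recovery from both preparations establishes at least two independent origins, but six out of roughly 40 clones does not establish that about 15% of cellular transcripts carry the insert.

The best explanation is a real, alternatively spliced cassette exon in the dicer 5' leader. The next step is a single round of RT-PCR on fresh RNA with primers in the flanking exons, which should give two products about 100 bases apart, followed by sequencing. Pairing a primer in the new exon with one in the coding region will confirm that it belongs to coding dicer transcripts, and junction-specific quantitative PCR can measure inclusion in each line. The exon should also be inspected for upstream AUGs and open reading frames, with a leader reporter assay to test any effect on translation.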